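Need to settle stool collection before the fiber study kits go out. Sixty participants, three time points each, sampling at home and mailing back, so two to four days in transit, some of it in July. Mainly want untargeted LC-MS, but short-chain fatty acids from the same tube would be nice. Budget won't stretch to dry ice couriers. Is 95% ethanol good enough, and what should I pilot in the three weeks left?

Yes, I'd go with 95% ethanol. It largely stops microbial activity, preserves the broad metabolite profile for several days, and allows short-chain fatty acids from the same tube. Expect some loss of labile compounds.

Use a scoop for about 1 g of stool in 5 to 10 mL, in gasketed tubes with mixing beads, and have participants shake hard. Weigh tubes before and after, freeze at -80 °C on arrival, and normalize to stool dry weight. Take the fatty acid aliquot before any drying, and run it by 3-NPH derivatization with labeled standards.

This week, homogenize fresh stool from four or five donors. Compare neat and ethanol aliquots frozen immediately with ethanol aliquots held for two and four days at room temperature and 40 °C, in duplicate. Run them in week two, leaving week three for packing. I'd accept acetate, propionate and butyrate within about 20% of the frozen ethanol control, and flag untargeted features that drift. If only the hot samples fail, add insulation and gel packs.

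Ask your carrier today about flammable liquid rules, since those could decide it, and have a few nonscientists try the kit with ethanol-proof labels. OMNImet.GUT is the fallback if handling proves difficult, though it costs more and needs its own shipping check. Have everyone mail on Monday or Tuesday.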